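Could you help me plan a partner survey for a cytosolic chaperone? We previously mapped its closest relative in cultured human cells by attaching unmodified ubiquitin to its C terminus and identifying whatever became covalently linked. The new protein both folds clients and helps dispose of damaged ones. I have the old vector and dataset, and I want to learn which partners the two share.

Start by changing lysine 48 of the fused ubiquitin to arginine (K48R) in both constructs, then collect both datasets afresh. Success with a relative does not validate your vector, because wild-type ubiquitin can cost one bait virtually every hit while leaving its paralog unaffected. The suspected route is proteasomal destruction through K48-linked chains, so your protein's disposal role is a warning. Few baits have been examined, and some tolerate wild-type ubiquitin. Before interpreting any overlap, confirm that each rebuilt fusion forms a conjugate ladder and captures its known partners.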